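Tagging a molecule makes a new molecule, which may act differently. In yeast surviving on a faulty version of an essential kinase, a tag designed to destroy it on command is lethal without the command, probably because too little activity remains.

Similarly, a probe that locks onto a small molecule's RNA partners collects more irrelevant RNA if it already carries its retrieval tag, probably through weak binding by the tag or linker. Neither tag is a mere spectator.

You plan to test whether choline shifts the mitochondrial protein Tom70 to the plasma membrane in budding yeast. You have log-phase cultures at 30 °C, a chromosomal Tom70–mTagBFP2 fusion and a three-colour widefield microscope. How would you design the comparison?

With only one tagged form, effects of the tag are easily assigned to its carrier. Match the parts, remembering that the mechanisms may differ.

| Carrier | Attachment | Misleading outcome |
|---|---|---|
| Kinase | Degradation tag | Uninduced death |
| Probe | Retrieval tag | Irrelevant RNA |
| Tom70 | mTagBFP2 | Possible surface ring |

The last row comes from observation and has no known explanation. Many yeast mTagBFP2 fusions show such rings intermittently, so one comparison could wrongly implicate choline, even with untagged and colocalization controls.

Design the test around a second fluorophore. Make Tom70–GFP with identical promoter, linker, terminus and copy number. Examine both strains with and without choline on at least three days, keeping daily ring frequencies separate. Conclude that Tom70 moves only if GFP reproducibly agrees.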